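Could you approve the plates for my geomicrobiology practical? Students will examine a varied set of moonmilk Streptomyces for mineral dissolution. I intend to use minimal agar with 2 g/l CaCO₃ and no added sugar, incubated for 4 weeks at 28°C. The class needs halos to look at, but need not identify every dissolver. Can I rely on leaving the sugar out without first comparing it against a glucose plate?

Yes. Sugar-free minimal agar is the right primary plate for moonmilk Streptomyces, and most strains clear it under the conditions you describe. Glucose suppresses dissolution by many of them on this medium, so adding 5 g/l would leave your students with only around a third as many positives. Some strains will stay negative, including the few that need glucose, but a demonstration loses little by missing those. Pour the plates without sugar, spot the whole set four weeks before the session, and keep them at 28°C.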